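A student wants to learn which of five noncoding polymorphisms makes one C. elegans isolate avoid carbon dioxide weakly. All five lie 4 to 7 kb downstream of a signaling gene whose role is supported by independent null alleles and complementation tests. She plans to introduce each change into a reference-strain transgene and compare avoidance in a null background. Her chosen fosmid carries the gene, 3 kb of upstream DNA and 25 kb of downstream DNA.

**1. What must she establish before comparing polymorphisms?**

The unedited transgene must rescue avoidance, or all five versions could fail for an unrelated reason. Covering the polymorphisms does not ensure this, because essential elements shared by both strains escape mapping and may lie far upstream or downstream.

**2. How should she obtain that baseline?**

She should begin by co-injecting overlapping fosmids that provide about 25 to 40 kb per flank, including any neighboring gene containing the polymorphisms in full. Each goes in at about 10 ng/µL with a fluorescent marker. Single fosmids, a compact construct and marker alone are parallel controls. Every mixture needs at least three lines, each assayed at least three times.

**3. When can she start editing?**

She can start once rescue is reproducible, disappears when the target gene is disrupted, and survives in whatever trimmed span she adopts. Trimming each end matters because the starting distances come from only one locus. Without rescue, she should first try a wider span or complex genomic carrier DNA.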